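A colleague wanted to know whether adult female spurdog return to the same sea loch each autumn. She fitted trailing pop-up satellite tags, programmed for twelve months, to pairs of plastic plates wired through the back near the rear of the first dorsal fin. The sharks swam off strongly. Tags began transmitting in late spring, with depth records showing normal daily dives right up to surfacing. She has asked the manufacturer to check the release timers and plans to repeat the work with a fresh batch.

Records like these arise when a tag comes off a healthy shark. The muscle at the rear of the fin is thin, and wires creep through it, presumably under drag, freeing the harness after roughly six to seven months. New timers would not prevent that. She should recover a tag if possible, since plates and harness still attached would point to pull-through.

The important change is to move the plates forward until their front holes lie over the base of the first dorsal spine. She should push the front hollow needle from flank to flank through the cartilage where the spine starts, expecting firmer resistance and avoiding both the hard spine and the vertebral column. No exact depth is established, so she needs to dissect a similarly sized carcass first. The rear needle runs parallel through muscle, one hole spacing behind. She can then draw the wires through and secure the padded plates.

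This anchor can hold for a year, but the evidence is limited and comes from pregnant females, so she should inspect recaptures for wire movement.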